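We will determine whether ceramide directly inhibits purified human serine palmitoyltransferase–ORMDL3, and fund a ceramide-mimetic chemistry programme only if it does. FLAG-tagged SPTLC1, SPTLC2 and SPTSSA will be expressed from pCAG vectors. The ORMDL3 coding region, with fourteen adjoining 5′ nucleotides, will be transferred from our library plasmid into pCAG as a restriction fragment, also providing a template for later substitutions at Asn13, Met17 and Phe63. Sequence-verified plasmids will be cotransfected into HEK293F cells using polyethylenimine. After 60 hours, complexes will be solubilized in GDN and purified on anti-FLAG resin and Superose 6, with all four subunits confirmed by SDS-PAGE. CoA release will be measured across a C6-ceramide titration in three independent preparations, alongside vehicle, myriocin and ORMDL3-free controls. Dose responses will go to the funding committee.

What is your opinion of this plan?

Moving a coding region with a little flanking DNA is usually harmless, because most proteins tolerate a few residues gained or lost at the amino terminus. ORMDL3 is much less forgiving. Its extreme amino terminus reaches into the enzyme's substrate-binding region, and ceramide is thought to inhibit by stabilizing that arrangement. A protein with the wrong start could still assemble through its membrane helices while responding poorly to ceramide.

That makes the fourteen carried-over nucleotides important. If they contain an in-frame ATG, or create one at the junction, the protein could gain a short extension. If they give the proper start codon a weak context, ribosomes could scan past it and begin at Met17, removing the regulatory segment, including Asn13. I cannot tell whether either applies without seeing the sequence. Verification against the intended plasmid map would pass both, and SDS-PAGE could easily miss the size difference. Myriocin would still inhibit and the ORMDL3-free enzyme would still work, so a flat titration would look like a convincing negative.

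The other risks are less serious. C6-ceramide will partition into GDN micelles, which affects apparent potency, but a titration can still reveal inhibition. Copurifying ceramide or endogenous ORMDL proteins could narrow the response, although overexpression and the comparison with ORMDL3-free complexes should keep it interpretable. That comparison also exposes interference with CoA detection or nonspecific lipid effects, while myriocin establishes that the signal comes from your enzyme. HEK293F cells are an appropriate host.

I would proceed with two precautions. Before transfection, read the leader and junction specifically for upstream ATGs and start context, and replace the leader with a clean Kozak sequence directly before the native ATG if either is unfavourable. Then confirm by mass spectrometry that the purified ORMDL3 predominantly begins at its native first residue. I am unsure whether your construct has this defect, but fairly confident that it could produce a false negative and wrongly end the chemistry programme.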